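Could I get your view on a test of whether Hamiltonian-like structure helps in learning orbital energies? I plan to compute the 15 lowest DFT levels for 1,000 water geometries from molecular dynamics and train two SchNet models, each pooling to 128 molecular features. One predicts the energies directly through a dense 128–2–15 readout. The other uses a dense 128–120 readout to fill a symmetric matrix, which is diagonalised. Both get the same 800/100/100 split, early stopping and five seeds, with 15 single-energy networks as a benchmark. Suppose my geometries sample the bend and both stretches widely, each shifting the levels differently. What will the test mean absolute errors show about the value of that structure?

The 2 in your 128–2–15 readout catches my eye. Water has three internal degrees of freedom, and you are passing everything through two numbers. With the usual linear output layer, every predicted spectrum must lie on one plane in the 15-dimensional space of energies, however good the SchNet features are.

Would a plane be enough? It might be if one motion barely varied, or two shifted the levels in the same way. But you sample all three widely, with different effects. Exchanging the hydrogens makes the sign of the asymmetric stretch irrelevant, yet its magnitude still matters. So the direct model has an error floor that training cannot remove. The matrix model has no such restriction, and its readout has about 15,500 parameters against about 300.

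I would therefore expect a clearly lower test error from the matrix model across all five seeds, but that gap would say little about Hamiltonian-like structure, because the bottleneck alone could produce it. The single-energy networks should also beat the direct model, though they cannot isolate the effect of diagonalisation, since each learns its own features.

I would widen the direct readout to about 128–108–15, which nearly matches the parameter count. You can also estimate the present floor by reconstructing your DFT spectra from two principal components. If the matrix model still beats the widened one, particularly near level crossings, you will have evidence that the structure helps.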